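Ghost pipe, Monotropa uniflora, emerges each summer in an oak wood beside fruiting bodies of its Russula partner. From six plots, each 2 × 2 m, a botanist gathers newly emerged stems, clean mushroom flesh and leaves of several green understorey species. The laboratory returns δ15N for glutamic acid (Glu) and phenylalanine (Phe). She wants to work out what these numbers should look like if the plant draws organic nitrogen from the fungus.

Let the local autotrophs average G for Glu and P for Phe, in ‰.

The fungus behaves like a consumer, giving approximately G + 6.5 and P − 0.7.

The recipient plant adds its own shifts, g and p, giving G + 6.5 + g and P − 0.7 + p. Here g is near zero, whereas p is roughly 10–20. These sizes are thinly documented, and the proposed cause, Phe deamination during phenylpropanoid synthesis, is untested.

Substitute into trophic position, TP = (Glu − Phe + 8.4)/7.6 + 1. With autotrophs at 1, the plant has TP = 1 + (7.2 + g − p)/7.6. Once p exceeds g by about 7, the fungal step vanishes.

Keeping the compounds apart preserves the information:

εGlu = plant Glu − G ≈ 6.5 + g

εPhe = plant Phe − P ≈ p − 0.7

The botanist should therefore calculate both ε values per plot and require each to be positive beyond reference scatter. She should then obtain g and p directly as stem minus mushroom, checking that mushroom TP is around 2–3. Finding p greater than g completes the support for uptake, although only tracers can prove transfer.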